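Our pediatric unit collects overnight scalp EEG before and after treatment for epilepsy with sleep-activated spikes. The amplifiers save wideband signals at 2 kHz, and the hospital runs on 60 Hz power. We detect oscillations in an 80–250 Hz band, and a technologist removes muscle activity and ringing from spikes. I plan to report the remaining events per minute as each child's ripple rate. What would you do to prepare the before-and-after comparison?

I would first establish which of those events are ripples. At the scalp, as inside the skull, an oscillation lasting a few cycles occupies a wide stretch of spectrum. One centered in the 70s can cross your threshold and look entirely convincing to your technologist. A treatment effect on such bursts would then be reported as a change in ripples.

Reload a second of wideband EEG around every accepted event. Deal with the mains first, for example by subtracting a fitted 60 Hz sinusoid, since a broad notch would distort nearby peaks. Calculate a Stockwell time-frequency transform and take the spectrum where the detection envelope crests. Search from about 60 Hz to beyond your upper band edge, accepting peaks that a dip separates from slower rhythms. Neither the band-passed trace nor a search beginning at 80 Hz can expose the slower events.

For each child and visit, list peaks under 80 Hz as gamma, apart from the ripple rate. Check doubtful cases by timing the raw cycles. The gamma proportion at the scalp is uncertain and could shift with treatment, so calculate it at both visits.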